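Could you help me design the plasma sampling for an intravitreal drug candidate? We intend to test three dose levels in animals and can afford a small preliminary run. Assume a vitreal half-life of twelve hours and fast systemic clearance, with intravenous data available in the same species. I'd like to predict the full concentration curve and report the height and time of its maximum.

Spend the preliminary run on finding the peak. The usual model moves drug straight from vitreous into blood, and it can be badly early. For THR-687 in rabbits and minipigs it predicts about two hours, whereas plasma peaks at roughly 12–24. Results aren't consistent across labs and drugs, and some drugs peak early, so cover both possibilities.

1. Calculate k1 = ln(2)/12, about 0.058 per hour, and obtain the systemic rates from your intravenous data.

2. Simulate direct transfer. Start the vitreal amount A at the total injected dose, use dA/dt = −k1·A, and deliver k1·A to the central compartment.

3. Simulate slow transit. Add an amount B, starting at zero, with dB/dt = k1·A − k2·B, and deliver k2·B instead. Explore k2 from about 0.02 to 0.17 per hour as one scenario, without assuming your drug falls there.

4. Run one dose level, sampling densely through three vitreal half-lives and following the tail to six. I suggest 0.5, 1, 2, 4, 8, 12, 18, 24, 30, 36, 48 and 72 hours, staggered among animals if blood volume requires it. If the first sample is highest, get earlier ones before deciding anything.

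5. Plot the direct prediction over the measurements and compare the rise, peak and tail. Agreement in total area tells you nothing about delay, because both models get it right when clearance is linear and the whole dose reaches blood.

6. If the shapes agree, keep the direct model and build the main schedule from it.

7. If the measured peak is clearly later, fit k2 with k1 and the systemic rates fixed. Free the central volume too if the intravenous estimate is imprecise. Recheck the shape, since the fitted peak may remain a little early. Then place the main study's samples around the observed maximum, keeping some on the rise and tail, and estimate one k2 across all three doses for this drug and species.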